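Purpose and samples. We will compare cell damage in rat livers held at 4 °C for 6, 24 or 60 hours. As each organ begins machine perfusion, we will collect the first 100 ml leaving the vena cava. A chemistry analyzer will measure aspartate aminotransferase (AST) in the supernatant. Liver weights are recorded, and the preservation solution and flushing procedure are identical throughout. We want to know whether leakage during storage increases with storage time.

The first effluent is suitable for this analysis. It can rank injury backwards when the readout is the share of intact hepatocytes, because severely injured livers yield those cells later in perfusion. Our readout is dissolved AST, which leaks from damaged cells during storage and washes out without any cell having to detach intact.

We will multiply AST activity per milliliter by the collected volume, divide by liver weight, and compare the groups using means and confidence intervals. Higher values will be read in the usual way, as greater leakage.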